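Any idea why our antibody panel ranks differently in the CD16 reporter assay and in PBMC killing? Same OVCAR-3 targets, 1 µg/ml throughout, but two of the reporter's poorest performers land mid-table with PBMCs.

My best bet is that 1 µg/ml saturates PBMC killing while the reporter still separates the antibodies. Primary NK cells need relatively little CD16 engagement to kill, so weak antibodies can catch up, and mid-table ranks may differ only by noise. I'd consider these causes in order:

1. A single dose mixes up potency and maximum effect. Run eight fivefold dilutions from 10 µg/ml in both assays, going lower if killing hasn't returned to baseline, and compare EC50s and plateaus. If the two are simply less potent, they will drop down the PBMC ranking at lower doses.
2. The CD16 differs. Reporters carry one allotype, usually V158, and lack much of the NK cell's adhesion and coactivation machinery, so they can weight epitope and fucosylation differently. Use at least three donors, ideally genotyped, and compare glycans if the antibodies came from different production systems.
3. Other effectors are contributing. Monocytes use CD32 and CD64 as well, which matters most in overnight assays or if those two have a different subclass or Fc. Compare PBMCs with purified NK cells from the same donor, adding a CD16-blocking F(ab')2.
4. The preparations are stimulating the PBMCs. Check endotoxin and run size exclusion, then retest a clean batch if either looks poor.
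5. The two act independently of Fc, by harming targets directly or blocking an inhibitory interaction. Antibody on targets alone tests the first, and a F(ab')2 or Fc-silent version with PBMCs tests the second. Don't rely on deglycosylation for this, since it can leave enough Fc activity to trigger primary cells at 1 µg/ml.

I'd start by titrating the two outliers alongside your best antibody and one that is poor in both assays. Include no-antibody and irrelevant IgG1 wells, since mid-table may be barely above natural killing, and add the purified NK, CD16 block and target-only conditions at 1 µg/ml. Use one harvest of OVCAR-3 for both assays, because trypsin and time after plating can change some epitopes more than others.

If the difference holds across full curves, clean preparations and donors, give primary cell killing more weight when choosing leads, and keep those two in the running.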